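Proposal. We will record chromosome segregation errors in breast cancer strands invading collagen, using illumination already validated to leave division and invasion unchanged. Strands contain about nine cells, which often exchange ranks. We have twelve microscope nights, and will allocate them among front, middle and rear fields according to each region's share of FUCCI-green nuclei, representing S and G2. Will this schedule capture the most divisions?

Review. Phototoxicity is the obvious objection, but your validation answers it.

The schedule, however, rests on an index with two ingredients, and such indices understate any contrast that only one ingredient shows. A plant's overall disease score, for example, obscures greatly reduced yellowing when leaf curling continues.

Your ingredients are S and G2, and they may even slope in opposite directions. Cells can replicate their DNA at the back and work forward through G2, so leaders can divide most while labelling least with EdU. You would then book too few nights for the front.

Since other laboratories report mixed results, check before booking. By rank, score EdU, phospho-histone H3, and G2 as cytoplasmic cyclin B1 without phospho-histone H3. Look for G2/S increasing tipward, and for older, unlabelled G2 cells lying ahead after EdU pulses of 15 to 120 minutes. Allocate nights using raw mitotic counts per field, and spend the first confirming that those counts predict actual divisions.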